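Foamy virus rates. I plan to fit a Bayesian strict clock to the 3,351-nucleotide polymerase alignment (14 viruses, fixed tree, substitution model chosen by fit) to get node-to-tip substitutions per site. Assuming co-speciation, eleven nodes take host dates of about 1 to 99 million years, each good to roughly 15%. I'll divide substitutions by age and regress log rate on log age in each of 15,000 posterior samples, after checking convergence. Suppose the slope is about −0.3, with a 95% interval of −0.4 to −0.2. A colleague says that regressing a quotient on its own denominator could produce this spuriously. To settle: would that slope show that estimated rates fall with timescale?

Let's write down what we are regressing. With distance s and age t, log rate is log s minus log t, so our slope is exactly the slope of log s on log t, minus one. A constant rate gives zero. Distances unrelated to age give minus one, which is the situation our colleague has in mind. Our −0.3 says that distance grows as age to the power 0.7, and we could show that without forming a quotient at all.

The shared denominator can still hurt us through dating error, because an overestimated age moves a point both right and down. The resulting bias is about the error variance in log age divided by its total variance. Errors of 15% give roughly 0.02, while nodes spread over 1 to 99 million years give a variance of roughly 1 to 2. That produces a slope of only −0.01 to −0.02. To manufacture −0.3, we would need dates wrong by around a factor of two. An error that scales all dates equally only moves the intercept.

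Now let's follow the substitutions into the numerator. Some are overwritten or reversed before we sequence the tips, and even the best-fitting model may recover too few on deep branches. The strict clock makes the tips level in substitution units, but it never sees the host dates, so it does not impose this slope. Lost changes could account for much of the decline, but they would be a cause of falling estimated rates, which is all we are claiming.

So yes, given co-speciation and those dating errors, the slope would show that estimated rates fall with timescale, by about half per tenfold increase in age and roughly fourfold across our range. The quotient artefact is far too small to explain it. The slope alone would not show that the viruses actually evolved more slowly in the past.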